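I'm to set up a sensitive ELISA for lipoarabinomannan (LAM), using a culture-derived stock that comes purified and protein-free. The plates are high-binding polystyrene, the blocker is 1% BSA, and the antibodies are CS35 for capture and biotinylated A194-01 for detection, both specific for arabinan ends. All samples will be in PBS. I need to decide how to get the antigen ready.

Matrix interference would normally be my first thought, but there is only buffer here.

What gives me pause is that everything rests on one motif of a naturally made molecule. If some copies are obstructed, the antibodies will report less than I put in. I remember that staining for the surface protease ADAM10 with one antibody nearly vanishes on apoptotic T cells while its activity rises, probably because the epitope is pressed against the membrane.

LAM's arabinan ends often carry succinate, which probably gets in the way too. I could mistake the resulting poor sensitivity for the best these antibodies can do.

Mildly deacylated LAM saturates this sandwich at around 8- to 10-fold lower concentration. It loses its anchor's fatty acids and coats plastic badly, but CS35 will be holding it. I'll add an equal volume of 0.5 N NaOH, try 30, 60 and 120 minutes at 37 °C, then neutralize and desalt. After matching carbohydrate to a mock-treated portion, I'll keep the shortest time giving the full shift, and determine the detection limit separately.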